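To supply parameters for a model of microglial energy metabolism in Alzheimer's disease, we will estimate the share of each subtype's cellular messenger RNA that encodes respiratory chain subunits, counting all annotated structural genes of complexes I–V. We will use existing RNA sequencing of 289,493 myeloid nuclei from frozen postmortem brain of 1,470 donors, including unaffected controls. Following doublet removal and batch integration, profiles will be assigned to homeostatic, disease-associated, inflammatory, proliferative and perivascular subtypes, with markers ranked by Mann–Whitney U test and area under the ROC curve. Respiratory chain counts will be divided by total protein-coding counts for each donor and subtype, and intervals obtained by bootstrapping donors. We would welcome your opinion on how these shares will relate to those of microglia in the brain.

My first thought is that freezing and nuclear isolation could distort the subtype signatures. Some activation transcripts are recovered less well from nuclei, which could blur the boundary between homeostatic and disease-associated cells. However, all subtypes share the preparation, and frozen tissue avoids much of the activation caused by warm enzymatic dissociation. I would expect the broad classes to survive, so this seems a secondary concern.

I am more troubled when I consider where the counted messages reside. Thirteen structural subunits of complexes I, III, IV and V are encoded by mitochondrial DNA, and their RNAs are made and translated inside mitochondria. They commonly account for roughly several percent or more of a cell's messenger RNA, often outweighing all the nuclear-encoded subunits together. Isolating nuclei discards most of them. Whatever remains mainly reflects adhering mitochondria and ambient RNA, possibly from neurons, and the usual quality filters remove nuclei with high mitochondrial counts.

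Would the nuclear-encoded portion at least be right? I doubt it. These are mostly compact genes whose stable messages accumulate in the cytoplasm, while nuclear libraries are rich in unspliced transcripts from long genes. If intronic reads are counted, those inflate the denominator. Dividing by total protein-coding counts cannot cancel a loss that falls selectively on the numerator, and bootstrapping 1,470 donors will simply give narrow intervals around the biased value.

I therefore expect these shares to fall well below those of microglia in the brain, probably severalfold as a rough estimate. Even the subtype ranking may not carry over, because mitochondrial content and cytoplasmic volume can change with activation. I would exclude the thirteen mitochondrial genes and report the remainder as nuclear expression of nuclear-encoded subunits. For the model's cellular shares, I would use whole-cell data from freshly isolated human microglia, retaining mitochondrial reads and checking sensitivity to cell quality filters.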